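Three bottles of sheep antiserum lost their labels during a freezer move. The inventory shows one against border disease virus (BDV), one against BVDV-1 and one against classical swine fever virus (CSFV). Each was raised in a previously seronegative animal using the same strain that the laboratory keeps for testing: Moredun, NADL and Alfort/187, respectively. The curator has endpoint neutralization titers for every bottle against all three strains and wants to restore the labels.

A titer reflects both the strength of an antibody response and its fit to the test virus. As a simple model, write log₂ T = A − d, where T is the reciprocal titer, A is the log₂ titer against the immunizing strain, and d is the loss from antigenic mismatch.

Comparing two viruses with one serum cancels A, giving log₂(T₁/T₂) = d₂ − d₁. A fourfold lead therefore means that one strain fits better by two doubling dilutions.

Turning that into a species name requires the right species to be represented by a strain with small d. This can fail in field sheep with antibodies to a CSFV-related ovine pestivirus. Genotype 1 CSFV may fit worse than BDV, so genotype 2 strains must be included.

Here, every immunizing strain is itself a test strain. Each bottle thus has one comparison with d = 0, and the three viruses suffice.

Divide each bottle's highest titer by its second highest, and assign the leading virus if the ratio reaches four. Retest closer results, check that each identity occurs once, and relabel.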